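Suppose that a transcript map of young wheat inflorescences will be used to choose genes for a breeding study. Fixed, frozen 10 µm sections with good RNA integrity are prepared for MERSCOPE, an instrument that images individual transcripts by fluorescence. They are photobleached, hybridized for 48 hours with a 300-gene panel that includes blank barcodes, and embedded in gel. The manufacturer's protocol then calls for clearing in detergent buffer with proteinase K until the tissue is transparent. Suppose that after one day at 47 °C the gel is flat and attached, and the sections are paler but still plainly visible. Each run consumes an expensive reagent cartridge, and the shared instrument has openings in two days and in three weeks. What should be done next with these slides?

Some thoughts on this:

What is still visible in these sections? Detergent removes lipids and proteinase K digests proteins, but neither breaks down cellulose or the other polysaccharides of wheat cell walls. Walls differ in refractive index from the surrounding gel, so a well-digested section can keep its outline indefinitely. Transparency is a sensible endpoint for animal tissue, whereas here the paling may be most of the change there will ever be.

Would the remaining walls spoil imaging? Scattering accumulates with path length, and 10 µm is only about one cell layer in young inflorescence tissue. Enough light can scatter to make a section visible by eye while individual fluorescent spots remain sharp. That alone gives me no reason to wait.

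Could they still glow? Photobleaching reduces fluorescence without abolishing it, and grass walls contain fluorescent phenolics. Because each barcode is read over many rounds, modest background can compound into lost or miscalled transcripts. However, young tissue has little lignin, and wall fluorescence is strongest under ultraviolet and violet excitation, away from the main transcript channels. The blank barcodes will reveal false calls, though only after the cartridge is spent, whereas an ordinary fluorescence microscope can reveal bright background beforehand.

Would three more weeks of clearing be safer? The enzyme would still leave the walls behind, so I see little to gain. Meanwhile, prolonged incubation at 47 °C risks RNA damage, probe loss and lifting of a gel that is currently sound. Adding untested wall-digesting enzymes could introduce nucleases as well.

Book the opening in two days and plan to image even if the sections remain visible. Until then, hold the slides in clearing solution at 37 °C, and check one for background near the readout wavelengths before thawing a cartridge, bleaching further if it is bright. I am fairly confident that what remains is harmless cell wall and that these slides are ready.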